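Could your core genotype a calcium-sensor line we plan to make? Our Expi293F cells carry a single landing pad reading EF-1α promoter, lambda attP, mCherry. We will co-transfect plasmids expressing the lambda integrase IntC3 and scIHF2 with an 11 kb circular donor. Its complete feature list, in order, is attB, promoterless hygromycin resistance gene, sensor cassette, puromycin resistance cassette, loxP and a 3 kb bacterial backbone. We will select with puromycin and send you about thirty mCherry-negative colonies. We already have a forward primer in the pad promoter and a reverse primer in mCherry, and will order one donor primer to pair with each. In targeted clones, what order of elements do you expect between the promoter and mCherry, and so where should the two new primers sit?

Your donor is a circle with one attB, and the pad has one attP. A single crossover opens the circle within attB and inserts all 11 kb, leaving a hybrid att site at each end. The feature just after attB lands beside the promoter, and the one just before it, the backbone, lands beside mCherry.

The loxP site might suggest that the backbone is removed, but that would require a second loxP and Cre, and you list neither. Reversal of the insertion is also unlikely to dominate, since excision is normally helped by Xis and your integrase expression is transient.

Donor dose matters more for the background than for this map. With little donor you get fewer colonies, while with much more, targeting is capped by the single pad and random insertion can keep rising. Puromycin resistance has its own cassette, so a random integrant with a silenced pad could pass your screen. That may reduce the number of good clones among the thirty, but such cells should lack both junctions. Leftover free plasmid should not give those products either, because each needs a pad primer.

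Amplicon length is the practical constraint. A forward primer in the puromycin cassette would have to reach across 3 kb of backbone, so a short extension could make a correct clone look negative. Placing both primers near the ends of the insert avoids that.

I expect EF-1α promoter, hybrid att site, hygromycin resistance gene, sensor cassette, puromycin cassette, loxP, bacterial backbone, the other hybrid att site, then mCherry. Order a reverse primer near the start of the hygromycin gene to pair with your promoter primer, and a forward primer in the backbone, about 200 bases before attB and pointing towards it, to pair with your mCherry primer. We would run parental DNA mixed with donor as a negative control and sequence both junctions from the clones you keep. I am very confident of this order for a clean insertion, though less sure how many colonies will carry one.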